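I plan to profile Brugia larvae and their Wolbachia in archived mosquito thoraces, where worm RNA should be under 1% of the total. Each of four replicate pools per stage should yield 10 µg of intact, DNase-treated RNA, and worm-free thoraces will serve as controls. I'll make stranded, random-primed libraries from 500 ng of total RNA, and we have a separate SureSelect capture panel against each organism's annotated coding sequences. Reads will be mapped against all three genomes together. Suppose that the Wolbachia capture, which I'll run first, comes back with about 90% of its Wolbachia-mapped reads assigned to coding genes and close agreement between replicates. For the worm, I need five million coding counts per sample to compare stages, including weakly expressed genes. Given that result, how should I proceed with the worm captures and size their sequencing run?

That 90% describes only the reads that mapped to Wolbachia. It doesn't tell you what share of the whole run they were, which is the number you need for sizing. The close replicates show that your handling is consistent, but the worm panel is a different set of baits and could consistently pull down something else.

Think about what those baits will meet. Random priming copies ribosomal RNA along with messages, so your libraries will be mostly mosquito rRNA, and most of the worm portion will be rRNA too. If worm RNA is under 1% of the total and only a few percent of it is mRNA, your target is a few parts in ten thousand at best. Baits retain anything sufficiently complementary, whatever the annotation calls it. Wolbachia has a compact genome whose few rRNA genes are easy to exclude. The much larger worm annotation has more room for ribosomal or repeated sequence inside supposed coding genes, and even a few such baits could fill the capture with worm or mosquito rRNA. Labs report mixed results on whether rRNA swamps eukaryotic captures from total RNA, so I can't say that this will happen, but the Wolbachia result doesn't test it.

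Joint mapping and the worm-free controls should stop you from mistaking most mosquito reads for worm expression, so I'm not very worried about that. They won't give you back the wasted reads, though. Also, 500 ng contains less than 5 ng of worm RNA, and after library losses, deeper sequencing may just reread the same few molecules from weak genes.

Fortunately, worm messages have poly(A) tails, so you have an option that wouldn't work for Wolbachia. Your RNA is intact, which should keep 3′ bias modest, and you have plenty left. Selection will retain mosquito mRNA, but the capture should remove most of that.

I would make separate worm libraries from about 5 µg of each pool, with poly(A) selection before capture, treating all stages and controls alike. I'm fairly confident that this is the safer route. Then sequence those captures shallowly before booking the full run, and calculate usable worm coding counts as a fraction of all read pairs. Divide five million by that fraction for each sample. At 50% you would need ten million pairs, and at 10% you would need fifty million, with the smallest larvae probably needing the most.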